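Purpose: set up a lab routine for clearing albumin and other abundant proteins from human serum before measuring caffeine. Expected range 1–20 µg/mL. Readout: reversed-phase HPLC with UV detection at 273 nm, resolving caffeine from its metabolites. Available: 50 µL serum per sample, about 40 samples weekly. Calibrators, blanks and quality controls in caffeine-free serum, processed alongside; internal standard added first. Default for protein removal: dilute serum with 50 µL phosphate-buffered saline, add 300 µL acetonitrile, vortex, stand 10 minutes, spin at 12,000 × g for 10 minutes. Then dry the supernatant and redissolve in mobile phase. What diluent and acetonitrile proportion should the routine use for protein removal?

Your default puts 300 µL of acetonitrile into 100 µL of diluted serum, giving three volumes to one, or 75%. Albumin and most other serum proteins precipitate efficiently by about two volumes to one, so you have some margin, including room for a small volume of internal standard. Some peptides will remain, but more solvent would gain little and lengthen the drying.

The detector will count only caffeine that stays in the supernatant, so the next question is whether any goes down with the pellet. Caffeine binds albumin weakly, denaturation releases it, and your concentrations are far below its solubility in this mixture. It is neutral at the pH of the saline, so changing the buffer or adding acid offers no obvious gain. Liquid trapped in the pellet costs a little, but the internal standard and the serum calibrators undergo the same loss.

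The saline could matter if it made the acetonitrile separate into its own layer and divided the caffeine between phases. That takes much more salt than physiological strength, or freezing temperatures, and your procedure calls for neither. Serum and diluent together contribute under a milligram of salt, which will either precipitate or elute near the solvent front after reconstitution.

Anything else absorbing at 273 nm at caffeine's retention time would be read as caffeine, and precipitation does leave small molecules behind. However, your separation resolves the metabolites, and the processed serum blanks will reveal background from the matrix or reagents. At the bottom of your range, 50 µL contains 50 ng of caffeine. If you redissolved in 100 µL and injected 20 µL, for example, about 10 ng would reach the column, which should be comfortably measurable. Caffeine is not appreciably volatile during ordinary solvent evaporation, and inconsistent recovery would show in your quality controls. Forty samples of about 400 µL are also a modest weekly drying load.

Keep your default of 50 µL serum, 50 µL phosphate-buffered saline and 300 µL acetonitrile, for 75% acetonitrile by volume, and process it as you describe.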